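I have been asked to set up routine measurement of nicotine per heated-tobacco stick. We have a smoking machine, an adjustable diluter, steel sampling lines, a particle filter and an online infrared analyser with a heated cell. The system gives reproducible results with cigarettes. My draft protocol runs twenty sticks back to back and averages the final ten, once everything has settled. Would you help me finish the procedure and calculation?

Nicotine from successive heated-tobacco sticks can arrive ever later and in smaller amounts, probably because condensate in the sampling path absorbs it. Your final ten could therefore underestimate yield. Neither good cigarette results nor a hot cell rules this out. Build the protocol around the first sticks on a clean path.

1. Plan several brief runs, each beginning with short, clean lines and a new filter.

2. Dilute enough to keep the filter flowing freely, and watch the sample flow. Avoid pushing nicotine towards its quantification limit, roughly 1 ppm, where the tail disappears.

3. Pilot at least ten consecutive sticks. Plot yield and lag against stick number, where lag is nicotine peak time minus acetaldehyde peak time.

4. Most importantly, accept sticks from number one until just before lag rises or yield drops. Start by assuming three or four. A sensible but untested cutoff is a lag increase greater than one measurement interval, or a yield loss greater than twice the standard deviation of replicate first sticks. Clean before continuing.

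5. Compute Y = Q × ∫(C − background) dt, including the tail. Q is total diluted flow and C is diluted mass concentration, at matching temperature and pressure. Estimates from peak concentration are only upper limits.

6. Average accepted sticks within each run. Report the mean and spread across runs, and state your cutoff.

7. Verify that cleaning brings back the original size and timing of the peak, and take air-only puffs to detect carryover. Compare against pad collection with chromatography, since even a new filter can remove nicotine carried in droplets.

Evidence for the drift is qualitative and narrow, so let your pilot determine its size and onset. Heating the whole path might help, but would need checking. If timing and recovery stay stable throughout the pilot, longer runs are fine.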